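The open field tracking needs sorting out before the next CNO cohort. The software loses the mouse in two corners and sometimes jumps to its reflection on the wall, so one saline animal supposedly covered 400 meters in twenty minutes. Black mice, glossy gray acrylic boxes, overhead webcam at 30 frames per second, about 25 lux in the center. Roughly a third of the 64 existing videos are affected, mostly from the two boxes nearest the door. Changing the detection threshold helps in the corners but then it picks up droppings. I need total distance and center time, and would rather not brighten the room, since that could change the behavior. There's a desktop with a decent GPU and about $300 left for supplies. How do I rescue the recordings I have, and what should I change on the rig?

I'd retrack all 64 videos with SLEAP or DeepLabCut. Both are free, run on your GPU and learn what the mouse looks like, so they handle dim corners, droppings and reflections much better than thresholding. First, boost the contrast on a few bad frames. If you can see the mouse, the video is probably recoverable.

Label the nose, ears, body center and tail base in about 200 frames from all boxes, favoring corners and reflections. Train, correct the failures and retrain once. Track the body center, discarding low-confidence points, positions well outside the floor and jumps faster than about 150 cm/s. Interpolate gaps under half a second and apply a five-frame median filter, since jitter inflates distance. Calibrate each box separately and use one center definition throughout.

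Check overlays and hand-score center time in about six videos, blind to treatment. Expect tens of meters in twenty minutes, perhaps around a hundred. If a mouse is truly invisible in a corner, center time is still usable, but distance is uncertain, so set an exclusion limit beforehand, such as 5% missing frames. For a quicker first try, ezTrack with background subtraction and a floor mask may suffice.

On the rig, wet-sand the walls with 400 to 600 grit or add matte liners, and fit matte, pale, wipeable floors. Spend the rest on two diffused 850 nm infrared lamps and a USB camera without an infrared-cut filter, roughly $150 together. An infrared-pass filter on the lens makes the image largely independent of room lighting. Lock exposure, gain and focus.

The door boxes probably get shadows or corridor light, so curtain them off and recheck lux in every box. Make these changes between cohorts, balance treatments across boxes, and run a spare mouse before CNO day.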